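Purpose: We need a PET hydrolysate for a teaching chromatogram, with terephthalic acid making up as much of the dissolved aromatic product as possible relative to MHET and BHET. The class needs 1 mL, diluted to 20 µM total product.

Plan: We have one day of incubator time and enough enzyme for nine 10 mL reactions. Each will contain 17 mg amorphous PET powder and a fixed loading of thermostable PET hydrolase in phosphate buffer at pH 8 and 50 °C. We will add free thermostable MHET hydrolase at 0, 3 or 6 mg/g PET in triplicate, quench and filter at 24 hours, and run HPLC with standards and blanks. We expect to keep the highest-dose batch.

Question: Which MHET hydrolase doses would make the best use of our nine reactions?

Our 17 mg of PET contains about 88 µmol of repeat units, so complete hydrolysis in 10 mL would give nearly 9 mM aromatic product. The class needs only 20 µM, which we would reach at roughly a quarter of one percent conversion. We therefore have a great deal of yield to spare, and can choose the batch on composition alone.

That matters because MHET hydrolase is also a protein that may stick to PET and occupy surface that the PET hydrolase needs. A high dose could then reduce the total product released, although results on this differ between labs. If we wanted maximum depolymerization, this would be a reason to explore lower doses. For our purpose it should do no harm, since slower release of MHET, with more enzyme available to cleave it, should favor terephthalic acid. Even a tenfold loss of yield would probably leave us plenty.

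The products are also acids, and extensive digestion could pull down the pH of a weak phosphate buffer. That could slow both enzymes, but it gives us no clear reason to prefer less MHET hydrolase. Terephthalate should remain soluble and pass through the filter unless the sample becomes distinctly acidic. Both enzymes are thermostable, which makes early inactivation at 50 °C a small concern, and BHET should stay low because the PET hydrolase itself converts it to MHET.

We might also ask whether the top dose is high enough. It supplies about 100 µg per reaction, or roughly 2 nmol for an enzyme of typical size. Even if all the PET passed through MHET, each enzyme molecule would need to average only about one turnover every two seconds. That seems a modest demand, though some freshly released MHET will probably remain. Comparing 3 with 6 mg/g will show whether we are nearing a plateau, and the zero dose will show what the second enzyme contributes.

We should go ahead with 0, 3 and 6 mg/g in triplicate and keep the batch with the highest terephthalic acid fraction by HPLC. We can be fairly confident that 6 mg/g will be best or effectively tied for best.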